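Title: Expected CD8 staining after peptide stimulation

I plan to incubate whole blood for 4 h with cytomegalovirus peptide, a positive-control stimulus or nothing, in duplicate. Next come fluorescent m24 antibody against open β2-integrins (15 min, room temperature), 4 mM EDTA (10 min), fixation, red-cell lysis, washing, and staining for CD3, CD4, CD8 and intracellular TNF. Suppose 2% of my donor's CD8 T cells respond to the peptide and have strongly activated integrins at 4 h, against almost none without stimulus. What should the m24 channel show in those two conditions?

The step I pause over is the EDTA, because the m24 epitope depends on divalent cations, and 4 mM is enough to chelate those in blood. Added before the antibody, it would largely abolish staining. Here, though, m24 binds first, and bound m24 stabilises the open conformation. To erase the signal, most of that antibody would have to dissociate in the ten minutes before fixation. I expect some loss at most, while the EDTA helps release adherent responders from cell clusters. The same reasoning means the blood should be collected in heparin, so that cations are available during stimulation and staining.

Could m24 itself trap integrins open on resting cells? Fifteen minutes at room temperature may add a little background, but that should be far below the signal from strongly activated cells.

I therefore expect the peptide tubes to show a distinct m24-bright population of roughly 2% of CD3-positive CD8 cells, above a negative or dim majority. The unstimulated tubes should have almost none in that gate. Many of the bright cells should also be TNF-positive, provided a secretion inhibitor was present during stimulation.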